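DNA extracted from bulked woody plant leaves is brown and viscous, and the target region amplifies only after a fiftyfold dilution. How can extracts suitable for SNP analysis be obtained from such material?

I would re-extract using a sorbitol prewash followed by high-salt CTAB. The brown colour indicates oxidised polyphenols and the viscosity usually means polysaccharides. Both inhibit amplification, and oxidised phenolics bind DNA so tightly that prevention works better than cleanup.

1. Collect young leaves and freeze them or dry them on silica. Take equal discs from each plant so the bulk is representative, grind in liquid nitrogen, and use only 50 to 100 mg fresh weight per mL of buffer. Overloading is a common cause of failure.
2. Wash the powder in cold 0.35 M sorbitol, 100 mM Tris pH 8, 5 mM EDTA, 1% PVP-40 and 1% mercaptoethanol. Spin at about 5,000 g for five minutes and discard the liquid, repeating until it is no longer slimy.
3. Lyse for 30 to 60 minutes at 65 °C in 2 to 3% CTAB, 1.4 to 2 M NaCl, 100 mM Tris pH 8, 20 mM EDTA, 2% PVP-40 and 2% freshly added mercaptoethanol, working in a fume hood.
4. Extract twice with 24:1 chloroform and isoamyl alcohol, avoiding the interface. Treat with RNase A between extractions.
5. Add half a volume of 5 M NaCl, then two volumes of ethanol, and spin promptly. The salt keeps much of the polysaccharide dissolved, whereas prolonged chilling brings it down.
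6. Wash twice with 70% ethanol and dissolve in low-EDTA TE.

Aim for a colourless extract with A260/280 near 1.8 and A260/230 above about 1.8, and quantify by fluorescence. The decisive check is qPCR: a tenfold dilution should come up about 3.3 cycles later, and a smaller gap indicates remaining inhibition.

For many samples, a plant kit with inhibitor removal is more convenient, ideally after the same prewash. Irreplaceable extracts can often be rescued with an inhibitor-removal column and about 0.4 mg/mL BSA in the reaction. Dilution alone may serve for common alleles, but can leave too few copies to detect rare ones in a bulk.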